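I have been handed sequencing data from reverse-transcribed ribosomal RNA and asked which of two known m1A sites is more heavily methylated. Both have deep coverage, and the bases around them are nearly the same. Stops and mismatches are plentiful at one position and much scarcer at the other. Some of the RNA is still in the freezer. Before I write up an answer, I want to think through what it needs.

Reverse transcriptase sometimes copies m1A correctly, and how often depends on the site, even when the flanks look alike. My quieter position could therefore be just as methylated, or more so. Assuming stopped and full-length cDNAs were recovered equally, each background-corrected signal gives me only a minimum. Matching oligonucleotides won't settle it, since they may behave differently from native RNA. The evidence for unequal detection is narrow, so I have no correction factor to borrow. I'll isolate each site's fragment from the frozen RNA and measure it by LC-MS before ranking anything.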